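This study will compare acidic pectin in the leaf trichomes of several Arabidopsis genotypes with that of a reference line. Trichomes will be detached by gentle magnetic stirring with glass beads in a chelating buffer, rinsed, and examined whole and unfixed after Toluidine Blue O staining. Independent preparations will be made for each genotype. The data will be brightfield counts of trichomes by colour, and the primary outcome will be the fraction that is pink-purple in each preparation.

Counts taken after the customary few minutes could misclassify most pectin-containing trichomes as negative. Vortexed trichomes colour within 5 minutes, but stirred ones take up this dye slowly, probably because they are less damaged.

We will therefore start from a 60-minute stain. Agitation speed and duration will be identical throughout. We will mix 20 µL of suspension with 20 µL of 0.02% (w/v) aqueous dye and incubate the closed tubes in darkness at room temperature.

Because the hour rests on qualitative evidence, we will first stain the reference and a few contrasting genotypes for 5, 30, 60 and 120 minutes, with vortexed trichomes as a positive control. We will adopt one time at which the stained fraction has levelled off in all of them.

Whole trichomes in aqueous mounts will be classed as pink-purple, blue-green, mixed or faint/unstained. Each denominator will include every trichome examined, since dropping pale cells could select for damage. Widespread paleness will prompt longer staining and a Ruthenium Red check before we infer any pectin difference.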